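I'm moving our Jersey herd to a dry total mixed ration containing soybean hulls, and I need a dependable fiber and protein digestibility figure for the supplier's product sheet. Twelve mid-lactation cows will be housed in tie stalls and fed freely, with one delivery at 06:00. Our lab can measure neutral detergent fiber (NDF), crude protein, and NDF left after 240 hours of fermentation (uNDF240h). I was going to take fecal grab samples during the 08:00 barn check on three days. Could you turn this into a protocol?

Move the collection to 14:00. Fecal uNDF240h follows a daily cycle, and on a dry ration delivered each morning it tends to be lowest 0–4 hours after feeding and near its peak at about 12 hours. Fecal NDF varies proportionally less, so calculated digestibility follows the marker. Your barn check falls in the trough and would probably understate NDF digestibility by roughly one to three percentage points. Protein digestibility would tend to read low too. More cows or more mornings would only repeat the error.

1. Once the cows have adapted to the ration, keep delivery at 06:00 and sample the feed on each collection day.
2. Collect feces from every cow at 14:00, eight hours after feeding, on three days.
3. If you can manage two visits, collect instead at 18:00 and at 06:00 the next morning, as feed is delivered. These 12- and 24-hour samples should roughly offset each other.
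4. Dry and grind the samples, then pool equal dry weights within each cow.
5. Analyze feed and feces for uNDF240h, NDF, and crude protein, all on a dry matter basis.
6. For each cow and nutrient, calculate digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal nutrient / diet nutrient)].
7. Check the schedule in several cows by also sampling around the clock at 2–3 hour intervals and pooling equal dry weights by cow. Subtract each cow's composite result from her shortcut result. If the differences consistently share one sign, change the sampling time.

Do that check before anything is printed. The evidence for these times is thin, comes from Holsteins on a hay-based diet, and has not been verified against total fecal collection. If you add silage or a second feeding, measure the daily curve first. On the sheet, state the hours after feeding alongside the apparent total-tract digestibility.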